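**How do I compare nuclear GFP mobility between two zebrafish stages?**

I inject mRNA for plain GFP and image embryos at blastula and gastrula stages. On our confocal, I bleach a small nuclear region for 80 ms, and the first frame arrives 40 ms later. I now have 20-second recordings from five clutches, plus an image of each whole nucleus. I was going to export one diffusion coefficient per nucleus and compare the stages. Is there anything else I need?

**This is the accepted answer.** You could end up announcing a developmental change in diffusion when most of the GFP moves equally fast at both stages. Molecules that move slowly get a larger bleaching dose, so even a few percent at one stage can pull its single fitted coefficient down. Assuming an instant bleach biases it downward too.

Whether free GFP has such a pool is contested, and evidence for the artefact is limited, so let your embryos decide.

1. Build a model with each nuclear outline as a reflecting boundary. Give the fast and slow pools uniform starting levels of 1 − f and f, and evolve each by ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, with k as the bleaching rate.
2. Run all 80 ms of bleaching and the 40 ms pause, choosing k to match your first post-bleach profile. That frame alone cannot initialise two unequally bleached pools.
3. Add the pools over your readout region and normalise as you did the recordings. Model imaging losses only if you have not corrected them.
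4. Fit each stage by least squares with f = 0. Repeat with f and both coefficients free, from about 0.05, 50 µm²/s and 1 µm²/s, and vary those guesses. Keep the late frames, as slow recovery may take fifty times longer.
5. Most importantly, average residuals over nuclei and look closely at the start. Use two pools only where that removes a reproducible discrepancy. Share an ill-defined slow coefficient across nuclei, and verify that fixing it at 0.5 or 1 µm²/s leaves your conclusion intact.
6. Make separate comparisons of the fast coefficient and f, with confidence intervals from resampling clutches. Quote f for the entire unbleached nucleus.
7. If you can, run fluorescence correlation spectroscopy and inspect both one- and two-component residuals. Suspect your recovery model if it gives only a half or a third of the correlation coefficient for diffusion.

A tiny pool can escape detection, and an apparent one may reflect photophysics or anomalous diffusion. If you later tag a protein with specific binding partners, switch to a reaction-diffusion model.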